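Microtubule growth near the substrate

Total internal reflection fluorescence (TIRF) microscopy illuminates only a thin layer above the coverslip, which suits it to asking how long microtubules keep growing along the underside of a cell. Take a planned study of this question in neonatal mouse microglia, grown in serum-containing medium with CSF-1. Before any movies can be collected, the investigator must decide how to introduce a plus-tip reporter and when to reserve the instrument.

Transduce with single-stranded AAV-DJ encoding CBh-driven plus-tip eGFP, starting at an MOI of 5 × 10^4. Despite their reputation for resisting standard AAV, these microglia express enough for tracking after two days, sparing the 5-7 days allowed for specialized capsids. Outcomes vary among laboratories, so the first experiment should compare virus-only cells with untreated and LPS-stimulated controls. Expect followable comets without extra death or inflammatory gene expression, and try changing the dose or lot if either criterion fails. Reserve the TIRF microscope for 48 hours after infection.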